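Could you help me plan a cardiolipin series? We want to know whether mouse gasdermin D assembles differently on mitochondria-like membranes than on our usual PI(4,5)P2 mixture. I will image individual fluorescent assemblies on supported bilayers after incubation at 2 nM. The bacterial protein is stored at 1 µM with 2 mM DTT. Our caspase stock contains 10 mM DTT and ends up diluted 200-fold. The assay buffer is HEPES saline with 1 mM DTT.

Change the buffer before varying lipids. At this protein concentration, 1 mM DTT can remove much of the membrane-bound signal, making a suitable lipid look unsuitable. TCEP and 2-mercaptoethanol share the problem.

1. Use neutral HEPES saline without reductant, and buffer-exchange both stocks. Otherwise they contribute 2 mM/500 plus 10 mM/200, or 54 µM DTT, and no dose is known to be safe.
2. Incubate cleaved protein with each liposome mixture for one hour before making bilayers. Keep phosphatidylcholine with 1 mol% PI(4,5)P2 as your reference.
3. Include uncleaved protein and a 1 mM DTT sample for each mixture. Published experience is mixed, so verify the loss on your membranes.
4. Compare dilution-corrected spot densities. Afterward, estimate sizes from Gaussians at multiples of monomer brightness, allowing for nonfluorescent tags.
5. Check whether the cysteines are already acylated, which can happen in E. coli. Use N-ethylmaleimide blocking, hydroxylamine cleavage, thiol capture and immunoblotting, with C192A and no-hydroxylamine controls.

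Report density and size separately, since protein that fails to assemble may simply rinse off.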